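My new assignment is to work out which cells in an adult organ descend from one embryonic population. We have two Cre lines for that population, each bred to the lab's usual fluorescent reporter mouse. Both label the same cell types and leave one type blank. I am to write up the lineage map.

That agreement might just reflect the shared reporter. CAG-CAT-EGFP, for instance, can leave postnatal olfactory neurons unmarked amid labelled cells with P0-Cre or Wnt1-Cre, yet ROSA26-lacZ reveals some with P0-Cre. Such results vary between groups, so I should test our stock.

I will repeat one cross using a reporter with another locus and promoter. Before excluding the blank type, I need a stage-matched Cre to show that the reporter recombines when ours acts, and a germline-recombined control to show expression in nearly all those cells in adulthood.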